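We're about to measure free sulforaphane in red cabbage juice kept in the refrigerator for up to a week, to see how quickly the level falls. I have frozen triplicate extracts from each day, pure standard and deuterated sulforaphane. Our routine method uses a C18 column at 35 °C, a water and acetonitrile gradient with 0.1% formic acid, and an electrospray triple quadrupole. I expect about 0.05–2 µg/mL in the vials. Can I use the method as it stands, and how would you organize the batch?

Use your routine method unchanged, with ordinary internal-standard calibration. Sulforaphane needs a special temperature program when it is separated by GC, because minutes in a hot column can turn it into 3-butenyl isothiocyanate. That is when you would hold the oven at 150 °C until elution and search for a broad hump ahead of the peak. Your separation takes place in liquid at 35 °C, so that cause of loss is absent. LC-MS/MS also suits your low concentrations.

1. Thaw the extracts together, mix them well and keep them chilled in the autosampler.

2. Prepare at least six calibrators spanning the expected range, for example 0.02–5 µg/mL, in the same solvent as the samples. Make separate low, middle and high control solutions.

3. Add the same amount of deuterated sulforaphane to equal volumes of every calibrator, control and extract. This compensates for variation in injection and ionization, although it cannot correct for earlier extraction losses.

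4. Check extraction recovery by taking spiked and unspiked portions of juice through your full preparation.

5. Equilibrate the column, then inject a blank and several replicates of a middle calibrator. Confirm that retention time, peak shape and repeatability meet your usual limits.

6. Run the calibrators, followed by the extracts in random order so that drift cannot imitate a storage trend. Put a blank after the highest calibrator and a control after about every ten samples.

7. Confirm identity by retention time and qualifier ion ratio. Fit the analyte-to-internal-standard area ratio against concentration, and read each extract from that curve.

8. Multiply by the extract volume and any dilution factor, then divide by the volume of juice extracted. Plot each day's mean and spread.

If the controls pass, read a decline as a real fall in the juice's free sulforaphane. State in your report that protein-bound sulforaphane and intact glucoraphanin are not included.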